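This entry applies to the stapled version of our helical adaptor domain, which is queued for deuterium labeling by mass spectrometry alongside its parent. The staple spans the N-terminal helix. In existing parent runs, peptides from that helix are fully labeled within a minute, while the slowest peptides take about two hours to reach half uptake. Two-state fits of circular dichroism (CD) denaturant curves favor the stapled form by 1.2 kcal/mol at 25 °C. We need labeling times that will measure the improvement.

The stapled helix labels within a minute in the parent, so it opens independently of the core. Securing it can shift a CD curve while barely changing core opening, however deuterium is detected.

1. Plan for nearly equal core rates. The roughly eightfold slowing from exp(ΔΔG/RT) is probably an upper limit.
2. Label both proteins at identical times, mostly between 30 minutes and six hours. Replicate to reach about 5% rate precision, since the difference may be slight.
3. Add 24- and 48-hour points. Support for expecting a small effect is limited, and these will reveal a large one.
4. Include pulses lasting seconds, because protection may rise most near the staple.
5. Match the CD buffer and check for oligomers, since either can confound the comparison.
6. Check that isotope envelopes shift as single populations, consistent with EX2 exchange. Then calculate RT ln(k_parent/k_variant) from the slowest phase of identical core peptides. Report other peptides separately, because whole-protein uptake mixes local and global effects.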